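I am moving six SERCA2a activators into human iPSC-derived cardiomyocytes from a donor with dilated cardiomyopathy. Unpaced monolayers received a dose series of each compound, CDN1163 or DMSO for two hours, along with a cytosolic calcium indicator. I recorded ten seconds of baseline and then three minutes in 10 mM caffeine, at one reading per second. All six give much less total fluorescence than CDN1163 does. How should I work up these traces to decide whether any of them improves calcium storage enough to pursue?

Keep all six in play until you have separated the height of each response from its duration. Total fluorescence mixes the two. Height reflects stored calcium, whereas decay in sustained caffeine mainly reflects removal by the Na⁺/Ca²⁺ exchanger.

CDN1163 can change both. In HL-1 cells, expect a two-hour exposure to lengthen half-decay with dose, by tenfold or more at the top, although other activators can raise the peak and still decay within seconds. Slow removal enlarges the total signal and may lift the peak too. Whether this carries over to your human cells is uncertain, so start by checking.

1. Overlay the CDN1163 and DMSO traces. A dose-dependent increase in height shows that the cells respond, while a lengthening tail points to an additional effect. Do not define CDN1163 as 100%.
2. Subtract each well's baseline from its peak to obtain ΔF. Divide by the mean DMSO ΔF from the same plate and multiply by 100. This is your main score.
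3. For every well, find how long the signal takes after peaking to lose half of ΔF. Where the recording ends first, enter the time as a lower bound.
4. Graph both quantities against concentration. Taller peaks with DMSO-like decay support better storage. Mark doses that more than double the DMSO half-decay as confounded, and tune this unvalidated threshold to your well-to-well variation.
5. Order the compounds by maximal score and EC₅₀ using the remaining doses. A curve needs a plateau to receive an EC₅₀, and bell-shaped curves should be reported separately.
6. Test promising compounds on cardiac microsomes in an NADH-coupled ATPase assay, with and without thapsigargin. This checks for pump activation, as less RyR2 leak could also increase storage. The ranking may differ from the cellular one.

If you find long tails, describe them as slowed clearance. Attributing them to the exchanger would require a direct measurement of its activity.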